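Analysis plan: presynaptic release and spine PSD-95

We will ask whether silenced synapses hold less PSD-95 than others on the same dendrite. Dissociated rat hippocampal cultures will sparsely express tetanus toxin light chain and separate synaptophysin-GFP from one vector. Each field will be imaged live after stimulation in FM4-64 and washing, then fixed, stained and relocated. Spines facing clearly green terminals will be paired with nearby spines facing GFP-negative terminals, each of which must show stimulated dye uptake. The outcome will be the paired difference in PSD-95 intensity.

Choice of controls. Neighbor comparisons become unreliable in these cultures when a terminal is called active solely because it lacks GFP. Many terminals without intact VAMP2 have no detectable reporter, and including silent terminals among controls reduces a real difference. Here, however, every control must take up FM dye on stimulation. Its vesicle recycling is therefore measured directly, and a silent terminal cannot qualify, whatever made it silent. The ordinary comparison within a dendrite is valid.

The analysis will proceed as follows.

1. We will align the live and fixed images and retain terminals that can be identified unambiguously in both. The PSD-95 channel will stay hidden during selection.
2. Clearly GFP-positive terminals will be classed as silenced. Such terminals lose nearly all their intact VAMP2 and take up little dye.
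3. For each spine contacted by one of these terminals, we will identify neighboring spines on the same dendrite whose GFP-negative terminals meet the uptake requirement. The distance limit and uptake threshold will be fixed beforehand.
4. We will exclude contacts where overlapping terminals prevent us from assigning the dye signal, along with silenced synapses that have no eligible neighbor.
5. We will measure background-subtracted PSD-95 intensity in the same way at all retained spines. From each silenced spine's value, we will subtract the mean of its eligible neighbors.
6. These differences will be averaged within each neuron and then within each independent preparation. We will report the mean across preparations and its confidence interval, together with the numbers of spines, neurons and preparations.

This pairing holds the postsynaptic cell, staining conditions and surrounding network constant. Reporter-only sister cultures are unnecessary for establishing that these controls are active. We will use the dye-loaded neighbors as controls and the paired difference as the primary result.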